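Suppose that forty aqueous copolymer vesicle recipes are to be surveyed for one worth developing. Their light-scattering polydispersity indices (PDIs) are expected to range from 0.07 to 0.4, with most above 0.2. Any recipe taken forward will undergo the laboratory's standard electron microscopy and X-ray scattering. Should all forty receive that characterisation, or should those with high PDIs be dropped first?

An indirect index is being used to sort samples, and such indices can fail when asked to separate close competitors. A vesicle batch at 0.08 may be broader than one at 0.13, probably because scattered intensity underrepresents small particles and exaggerates aggregates. The mistake arises when a low value is accepted as proof of uniformity, or a small gap as a ranking.

Neither occurs here. Most recipes will lie above 0.2, and PDI does follow the coarse trend, with values that high usually indicating a broad or aggregated batch. Claims about the survivors will rest on other measurements.

Take the second course. Measure all forty by light scattering, drop those above about 0.2, and send the remainder through the standard characterisation. There is no need to spend microscope or X-ray time on the rejects.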